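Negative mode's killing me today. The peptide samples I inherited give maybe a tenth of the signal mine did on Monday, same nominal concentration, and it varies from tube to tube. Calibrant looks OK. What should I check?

My bet is leftover TFA from purification, which strongly suppresses negative mode and varies between batches. Mix an inherited sample with yours, keeping your peptide's final concentration unchanged. If your signal drops, it's suppression.

- For TFA, look for m/z 113 and 227, or adducts of 114 Da. Desalt on a C18 tip, wash well with 0.1% formic acid, and elute in 50% acetonitrile without TFA.
- Sodium and potassium add 22 and 38 Da. The same cleanup removes them.
- If there's no suppression, the tubes probably contain less peptide than labelled. Check A280 or A205, and remake them from powder in low-binding tubes.
- If they're old NMR samples, D₂O can suppress peptides in negative-mode nanospray, apparently by increasing sodium adduction. Dry an aliquot, redissolve it in H₂O and compare.

Run Monday's sample alone first. If that's weak too, change the emitter and lower the spray voltage to avoid discharge.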